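A detector proven on one form of a target may be blind to other forms, and its blank then looks just like true absence. Consider autometallography, a stain that reveals minute metal deposits in brain tissue. Unstained sections often yield silver, mercury or bismuth when vaporised by laser and analysed by mass spectrometry. The stain probably develops only certain inorganic compounds, whereas the spectrometer measures the element in any state. Great sensitivity to one form guarantees nothing about another.

Exercise

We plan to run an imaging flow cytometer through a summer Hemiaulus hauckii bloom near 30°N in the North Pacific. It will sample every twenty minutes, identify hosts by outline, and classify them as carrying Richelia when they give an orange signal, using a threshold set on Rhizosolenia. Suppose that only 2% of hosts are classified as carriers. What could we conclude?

Solution

We could conclude only that 2% exceed the orange threshold. That channel is our stain, and the symbionts of Rhizosolenia are the deposits on which it was proven. Differently fluorescing symbionts would be missed, making a common partnership seem rare.

In these blooms, Richelia can fluoresce only red and escape notice on filters even when almost all hosts contain it. The cytometer uses no membrane and its performance is untested, so undercounting is a strong suspicion that needs checking. Unlike the metal, the symbiont has a recognisable shape to fall back on. Net live hosts from the same water, count them on glass, crush them gently and score trichomes with terminal heterocysts, red or orange. Prevalence well above 2% would show that the instrument misses them. For abundance, multiply hosts per litre by that prevalence and by heterocysts per positive host.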